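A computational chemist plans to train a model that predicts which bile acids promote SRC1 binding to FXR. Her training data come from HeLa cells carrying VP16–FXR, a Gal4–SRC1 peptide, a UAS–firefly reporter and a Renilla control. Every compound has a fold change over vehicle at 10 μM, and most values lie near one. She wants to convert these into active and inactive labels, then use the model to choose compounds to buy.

Firefly light rises when VP16–FXR joins DNA-bound Gal4–SRC1. That binding is coupled to both ligand binding and RXR dimerization, so scarce RXR could plausibly limit it, although this mechanism is unproven. Thus F = (firefly/Renilla with ligand)/(firefly/Renilla with vehicle) can stay near one for real agonists, and thresholding would teach the model false negatives. It follows that she should first titrate unfused RXRα plasmid around 5 ng per 96-well transfection, including zero, against strong and weak agonists. If responses emerge, she should remeasure every compound at the lowest dependable dose before assigning labels.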